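"The saline blank is flat, so the particles alone did the damage." That is the hasty reading when gold nanoparticles release dye from lipid vesicles. Yet with sucrose replacing the salt, they release almost none. Salt may stiffen the membrane or clump the particles. Either way, something supplied in quantity as a backdrop has joined the action, unnoticed by the control.

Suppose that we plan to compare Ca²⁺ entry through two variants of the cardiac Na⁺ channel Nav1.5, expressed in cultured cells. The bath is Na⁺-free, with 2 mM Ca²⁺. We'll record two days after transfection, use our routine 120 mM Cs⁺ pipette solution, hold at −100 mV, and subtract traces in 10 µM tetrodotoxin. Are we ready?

Our backdrop is caesium, and there is enough of it for a faint side effect to compete with the signal. Our reassuring blank is the subtraction, which removes only what tetrodotoxin leaves unblocked. Cs⁺ trickling outward through the Na⁺ channels themselves stays in the answer.

In mouse apical myocytes, this efflux can wholly mask Ca²⁺ entry. Nav1.5 cell lines show outward currents too, so masking is plausible, though unproven. A variant that passes more Cs⁺ could seem to pass less Ca²⁺.

Before starting, prepare a pipette solution with impermeant N-methyl-D-glucamine (NMDG⁺): 150 mM, with 4 mM Mg-ATP and 5 mM EGTA, taken to pH 7.3 with HCl. Try both solutions on each variant. If masking occurs, NMDG⁺ should shift the difference current inward, and those are the recordings to compare.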